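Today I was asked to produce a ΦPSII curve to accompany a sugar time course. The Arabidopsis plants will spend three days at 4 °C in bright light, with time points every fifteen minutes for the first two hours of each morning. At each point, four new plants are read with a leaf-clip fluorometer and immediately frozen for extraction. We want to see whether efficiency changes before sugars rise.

Would fifteen-minute spacing harm anything? It can when the same cold, brightly lit plants take saturating pulses more than once an hour for days, since inhibition may build up and pass for cold injury. Here each plant is read once and frozen, and the clip confines the pulse to its leaf. No reading is affected by earlier ones, so I can let the kinetics set the spacing. I will keep the schedule, calculate ΦPSII = (Fm′ − F′)/Fm′ for each plant, and plot the means and standard errors alongside the sugars.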